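Two helper proteins, nucleoprotein and polymerase, brighten the reporter in cells receiving virus-like particles. They can also erase the visible inhibition by a defective genome, probably because there is now enough machinery to go round.

Platelets with mildly inhibited myosin pull much less strongly on their surroundings but spread to their usual shape, apparently because spreading asks little of that motor. In each case, the visible result is complete while the activity beneath it is not.

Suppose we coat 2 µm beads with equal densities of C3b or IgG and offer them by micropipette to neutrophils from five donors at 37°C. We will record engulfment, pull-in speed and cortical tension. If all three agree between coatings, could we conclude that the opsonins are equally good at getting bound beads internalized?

All three come from an imposed encounter, where a small stimulus may suffice for a full response. Pipette contact may act like the helpers, and normal pull-in may reassure as falsely as platelet shape. Claiming equality would overrate C3b, which can match IgG by pipette yet leaves more bound beads outside in suspension. Conclude only that the mechanics are similar, and rank efficiency as follows.

1. Shake ten Atto647-oligonucleotide beads per cell for 10–25 minutes at 37°C, with coatings below the uptake plateau.
2. Split on ice, add buffer or 1 µM complementary quencher for ten minutes, and fix.
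3. Measure background-subtracted mean neutrophil fluorescence, quenched (Q) and unquenched (U), and the corresponding ratio for free beads (r).
4. Compare the internalized fraction, (Q/U − r)/(1 − r), within each donor.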